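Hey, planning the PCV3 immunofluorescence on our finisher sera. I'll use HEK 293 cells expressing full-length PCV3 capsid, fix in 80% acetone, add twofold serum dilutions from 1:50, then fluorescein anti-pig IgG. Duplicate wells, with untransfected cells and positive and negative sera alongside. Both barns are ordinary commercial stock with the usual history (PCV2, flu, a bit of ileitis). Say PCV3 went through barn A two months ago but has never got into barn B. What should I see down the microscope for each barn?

Full-length PCV3 capsid carries a basic nuclear localisation sequence, so it should collect mainly in the nuclei of expressing cells, where acetone fixation makes it accessible to antibody. Two months is ample time for infected pigs to develop IgG, and maternal antibody should have gone by finishing age.

The obvious concern is that PCV2 antibodies, probably abundant in both barns, could bind the capsid and make barn B look positive. That would require substantial sharing of surface epitopes. The two capsids have only roughly a third of their amino acids in common and are antigenically distinct, so appreciable cross-staining at 1:50 is unlikely. Influenza and ileitis give no reason to expect it either.

Pig serum can also stick to human cells at low dilutions. This would matter if it were bright enough to hide the nuclear pattern, but it usually produces a general haze that fades on dilution and appears equally in untransfected wells.

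Most barn A sera should therefore show bright apple-green, mainly nuclear fluorescence, sometimes with prominent nucleoli or some cytoplasmic signal, resembling the positive control. With transient transfection, the bright cells will be scattered among dark neighbours. Staining should persist through several dilutions, with endpoints varying between pigs and perhaps a few animals negative. Barn B should resemble the negative serum, showing at most dull background and no capsid-specific fluorescence, despite its PCV2 history.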